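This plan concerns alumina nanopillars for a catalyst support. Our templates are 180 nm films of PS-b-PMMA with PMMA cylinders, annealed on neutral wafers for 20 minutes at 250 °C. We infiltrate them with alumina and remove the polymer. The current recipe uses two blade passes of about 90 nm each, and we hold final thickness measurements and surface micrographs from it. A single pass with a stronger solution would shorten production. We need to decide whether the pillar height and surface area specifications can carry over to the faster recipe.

Both specifications depend on cylinders running vertically through the template, and matching total thickness does not guarantee that. Successive coats apparently microphase-separate before their boundary heals, after which the domains hinder mixing. The second pass may therefore be the reason a thick template yields upright pillars at all.

1. Establish whether the present recipe preserves two layers. Measure thickness after each pass and look for roughly 90 nm followed by 180 nm. Substantial dissolution of the first coat would weaken any layering effect.

2. Anneal a lone 90 nm coat on the neutral surface. If it orders vertically, the working prediction is that two such layers will each do so, line up and fuse into continuous cylinders. That prediction does not extend to one 180 nm coat, which may order randomly.

3. Make 180 nm films by both recipes. Cool pieces rapidly below the glass transition after roughly 5, 60, 300 and 1200 seconds of annealing. An early difference that fades is transient. One still present at 1200 seconds suggests kinetic trapping and will reach the product.

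4. Infiltrate each piece, remove the polymer and examine cleaved edges. Record pillar tilt, height and continuity. Surface dots alone do not prove that pillars reach the wafer, and seamless pillars do not prove that the extra pass was unnecessary.

5. Calculate area only after confirming the geometry. For upright pillars, sidewall area per unit wafer area is nπdh, where n is the number of pillars per unit area, d is their diameter and h is their measured height. Do not apply this formula to a tangled or collapsed network.

We will transfer the specifications only if both recipes give equivalent cross-sections after the full anneal. Support for the layering effect is qualitative and its mechanism is inferred, so the decision rests on this direct check.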